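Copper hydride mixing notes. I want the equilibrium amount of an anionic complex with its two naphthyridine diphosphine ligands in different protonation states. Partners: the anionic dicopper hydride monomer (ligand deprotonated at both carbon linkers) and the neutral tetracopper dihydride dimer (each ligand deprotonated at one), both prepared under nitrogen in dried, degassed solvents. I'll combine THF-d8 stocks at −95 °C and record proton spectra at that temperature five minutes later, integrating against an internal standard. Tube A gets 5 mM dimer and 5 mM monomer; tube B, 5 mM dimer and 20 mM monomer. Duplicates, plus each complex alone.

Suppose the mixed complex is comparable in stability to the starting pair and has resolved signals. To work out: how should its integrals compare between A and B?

At equilibrium, comparable stability would give appreciable mixed complex in both tubes, with the extra monomer pushing B higher. But can the tubes reach equilibrium in five minutes at 178 K?

Forming the mixed complex requires the tetracopper dimer to split or exchange a dicopper unit, or protons to move between carbon linkers on bulky ligands. The first breaks copper–hydride bridges, and the second needs close approach and substantial reorganisation. Dry THF offers no effective proton shuttle.

Equilibrating in five minutes needs a rate constant of roughly 0.01 per second, meaning an effective barrier below about 50 kJ/mol. An illustrative barrier of 65 kJ/mol, quite plausible for these steps, gives a half-life under a second at room temperature but of weeks at −95 °C. Fourfold more monomer cannot close such a gap. I don't know the actual barrier, but cannot assume it is low enough, and duplicates would agree even if nothing reacted.

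I should warm the sealed tubes to room temperature until the spectra stop changing, checking mass balance against the standard. Recooling may freeze in a warmer composition, so an equilibrium constant belongs only to a temperature where approaches from both directions agree.

As planned, I expect little or no mixed-complex signal in either tube, and any difference would probably reflect rate. B should exceed A once equilibrated, but these five-minute integrals cannot be taken as equilibrium amounts.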